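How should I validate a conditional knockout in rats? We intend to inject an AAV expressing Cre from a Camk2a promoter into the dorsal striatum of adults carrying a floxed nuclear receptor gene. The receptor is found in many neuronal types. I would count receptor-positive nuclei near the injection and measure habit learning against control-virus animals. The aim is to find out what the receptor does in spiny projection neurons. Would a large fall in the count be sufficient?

No, because a total count doesn't identify the cells that lost the receptor. In mice, the BAC Camk2a-iCre line recombines in roughly 80% of striatal cholinergic interneurons in addition to projection neurons. A viral promoter in rats can behave differently, so measure its reach yourself. Cholinergic cells are only a percent or two of striatal neurons, and all of them could lose the receptor with hardly any effect on your total.

1. Inject your vector with a Cre reporter, or into reporter rats, using the dose, coordinates and waiting time planned for the experiment. A reporter is appropriate because even brief Cre activity leaves permanent recombination.
2. Stain for choline acetyltransferase (ChAT). Within the injected area, divide the number of reporter-positive ChAT cells by the number of all ChAT cells. Don't ask what share of labeled cells are spiny neurons, since that will look excellent regardless.
3. In floxed rats given Cre or control virus, co-stain matched sections for ChAT and the receptor, allowing time for existing protein to clear. Your locus may recombine more or less readily than the reporter.
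4. Count ChAT-positive cells and receptor-positive nuclei separately per square millimeter, and score every ChAT cell for receptor. The controls tell you whether these interneurons normally express it.
5. Compare the groups. An unchanged ChAT density with fewer double-positive cells indicates that interneurons have survived and lost the receptor.

If the cholinergic cells keep their receptor, or don't express it to begin with, proceed without treating deletion in them as an explanation. If they lose it, count them as possible contributors to any change in habit learning, and add a manipulation restricted to striatal cholinergic cells before assigning the effect to spiny neurons.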